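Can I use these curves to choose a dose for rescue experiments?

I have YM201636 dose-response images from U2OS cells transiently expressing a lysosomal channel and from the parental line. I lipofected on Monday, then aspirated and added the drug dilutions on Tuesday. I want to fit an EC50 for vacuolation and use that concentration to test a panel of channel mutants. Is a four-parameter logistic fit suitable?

Best answer: That model is reasonable, but your concentration axis may be wrong. YM201636 has been seen to precipitate readily with transfection reagents, and aspirating once leaves some reagent behind. Your transfected cells may have received less dissolved drug than the parental cells, inflating their apparent EC50. A clear stock tells you nothing about what happened in the dish.

Repeat the series, washing at least three times before dosing. For each wash of a 35 mm dish, gently add about 2 mL of warm, drug-free complete medium, rock, and aspirate, keeping the cells wet. Handle parental and vehicle dishes identically. Then add dilutions made in fresh medium and start the clock.

Include mock-transfected cells, which should respond like parental cells given the same drug medium. After dosing and before imaging, look for particles absent from the transfected vehicle dish. Particles or a weaker mock response call for more washing before any dose increase.

This advice comes from a bench observation, and the loss has not been quantified, so there is no correction factor for your existing curves.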